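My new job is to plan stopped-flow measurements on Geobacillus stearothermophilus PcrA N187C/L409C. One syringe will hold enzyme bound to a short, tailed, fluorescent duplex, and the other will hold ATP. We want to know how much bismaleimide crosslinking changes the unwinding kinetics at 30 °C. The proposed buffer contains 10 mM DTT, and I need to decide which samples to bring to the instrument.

The natural first move is to overlay traces from untreated and crosslinked protein. But I could be comparing two locked samples, because these cysteines spontaneously make a disulfide that holds PcrA active. If half my control is locked, I can see at most twofold activation, assuming additive activities and equally effective locks.

I can't count on our buffer to fix that. The untreated mutant drives amplification in 10 mM DTT and takes over roughly 50 mM to inhibit. Those figures belong to amplification near 65 °C, so I need to find the dose for my own conditions.

I'll split one preparation, then reduce one portion, remove the reductant and immediately add bismaleimide. Both portions will run at the same limiting concentration in 0, 10, 50 and 100 mM fresh DTT. Disulfides can reform, so I'll put DTT in both syringes to maintain the dose after mixing. A single-cysteine variant is my fallback to try if the traces never separate.

I'll devote the first session to this titration, then collect kinetics at the dose that most inhibits untreated enzyme while sparing the crosslinked sample.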